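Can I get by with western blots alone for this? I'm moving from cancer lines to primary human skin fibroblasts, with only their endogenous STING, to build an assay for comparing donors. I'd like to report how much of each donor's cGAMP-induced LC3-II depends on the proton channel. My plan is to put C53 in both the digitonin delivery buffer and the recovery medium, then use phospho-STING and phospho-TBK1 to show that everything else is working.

STING and TBK1 can be phosphorylated in C53-treated cells even when STING never reaches the Golgi. Supplying C53 alongside cGAMP diverts STING into pre-Golgi puncta that still signal. Since LC3 is mostly lipidated further along the route, your assay could score a transport defect as channel dependence. Pretreating won't help, as C53 alone makes similar puncta.

You therefore need imaging. Stain STING, GM130 and LC3 at 0, 30, 60, 90 and 120 minutes. Find when Golgi-overlapping STING divided by whole-cell STING is greatest, ahead of LC3 puncta. For fibroblasts that is typically 30–60 minutes, but check each donor.

Keep C53 out of the 5–10 minute digitonin step and the recovery medium. Spike it in at the time you measured, then collect lysates two hours after cGAMP. Use confocal sections to establish that STING reached the Golgi and moved on, and lyso-pHluorin to establish channel block.

Also run each compound alone and both together. The trapping is documented in few lines and findings differ among groups, so look for it in your cultures.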